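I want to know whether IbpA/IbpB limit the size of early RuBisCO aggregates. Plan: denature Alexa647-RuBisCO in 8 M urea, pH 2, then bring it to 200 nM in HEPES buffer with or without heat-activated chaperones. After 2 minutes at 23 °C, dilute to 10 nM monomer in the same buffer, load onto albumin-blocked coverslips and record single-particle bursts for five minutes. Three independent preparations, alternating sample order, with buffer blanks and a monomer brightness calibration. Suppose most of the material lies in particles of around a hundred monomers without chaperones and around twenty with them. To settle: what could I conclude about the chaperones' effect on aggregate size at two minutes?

The obvious reading is that IbpA/IbpB keep early aggregates about fivefold smaller, measured as RuBisCO monomers per particle. Only RuBisCO carries dye, so the calibrated bursts report substrate content and leave out any mass added by bound chaperone.

What could undo this is the delay. I want the sizes at two minutes, but I record for another five. For that to create the difference, either the chaperone-free particles would have to grow severalfold after dilution, or the chaperone-bound ones would have to break into much smaller pieces.

Growth depends on particles meeting. Going from 200 to 10 nM cuts each particle's encounter rate about twentyfold, so five minutes on the coverslip is roughly equivalent to 15 more seconds in the original reaction. Against the 120 seconds already elapsed, that suggests something like 10 to 15% extra growth by the end of the recording, and about half that on average. This is nowhere near fivefold.

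Breakup is also an unlikely explanation. Misfolded proteins in aggregates are held together by many contacts, and small heat-shock protein complexes generally need DnaK, ClpB and ATP to release their substrate efficiently. None of these is present, and the buffer stays the same. Some chaperone subunits may exchange or leave on dilution, but they are unlabelled, so their loss does not reduce the RuBisCO count. Appreciable drift during recording would also show up between the first and last minutes of the data I already plan to collect.

The obvious reading holds, because dilution effectively pauses aggregation. With the difference reproduced across the three preparations, I can conclude that IbpA/IbpB limit aggregate size at two minutes under these conditions, shifting most of the RuBisCO from particles of roughly a hundred monomers to particles of roughly twenty.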